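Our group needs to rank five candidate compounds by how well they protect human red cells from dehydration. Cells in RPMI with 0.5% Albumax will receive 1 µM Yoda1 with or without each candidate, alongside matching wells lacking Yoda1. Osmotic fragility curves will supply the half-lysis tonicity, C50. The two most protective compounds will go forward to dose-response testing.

Most screeners would read the plate after an hour. But each Yoda1-induced shift is Δ = C50(with Yoda1) − C50(without), so protection = 1 − Δ(candidate)/Δ(no candidate). In this medium, the denominator remains near zero for some three hours and becomes detectable at around six. Earlier rankings therefore sort noise.

Run Yoda1 alone at 0.5, 3, 6 and 24 hours to check this thinly documented timing. Confirm its activity with 30 minutes in saline containing 2 mM calcium. Then rank candidates at 6 or 24 hours, wherever the denominator clearly exceeds replicate scatter.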